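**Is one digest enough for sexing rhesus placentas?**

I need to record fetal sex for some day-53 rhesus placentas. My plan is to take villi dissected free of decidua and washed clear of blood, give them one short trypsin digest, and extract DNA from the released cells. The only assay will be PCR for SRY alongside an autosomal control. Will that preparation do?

Yes, provided it gives enough DNA, and PCR needs very little.

You may have seen much longer protocols for villi of this age. Those are for growing uniform trophoblast cultures. After Percoll and plating, the first three mild trypsin rounds give only about 40% cytokeratin 7-positive, vimentin-negative cells, compared with over 90% from rounds 4–8. People who need that population should do all eight rounds, retain the last five and check both markers.

Your only readout is fetal genotype. Trophoblasts and villous stromal cells both come from the conceptus, so changing their proportions does not change the sex you call. Extra rounds, a gradient and immunostaining would add hours without improving the answer, and you are already removing maternal tissue and blood.

Pellet the cells, extract the DNA, and run known male, known female and no-template controls beside your samples. With those behaving properly, call a clear SRY product male, and call its absence female when the autosomal target amplifies. Go ahead with your one short digest.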